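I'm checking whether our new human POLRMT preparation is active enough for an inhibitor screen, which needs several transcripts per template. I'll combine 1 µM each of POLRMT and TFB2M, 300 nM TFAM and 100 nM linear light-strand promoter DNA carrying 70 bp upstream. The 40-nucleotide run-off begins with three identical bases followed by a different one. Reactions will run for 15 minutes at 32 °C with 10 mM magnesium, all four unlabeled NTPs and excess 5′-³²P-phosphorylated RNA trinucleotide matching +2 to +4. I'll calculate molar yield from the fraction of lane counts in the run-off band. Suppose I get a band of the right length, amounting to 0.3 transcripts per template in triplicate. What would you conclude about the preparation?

Follow the label first. The radioactivity sits on the trinucleotide, so a transcript becomes visible only if it starts with that primer. The fraction of lane counts in the run-off, multiplied by the primer concentration, gives the concentration of primed transcripts. Here that is 30 nM from 100 nM template.

Could the primer be landing in the wrong place? Three identical starting bases might invite slippage, but a primer matching +2 to +4 includes the different fourth base, which favours one register. Its product should be 39 nucleotides long, consistent with a band at about the expected position.

The reaction conditions raise little concern either. Three TFAM molecules per template is reasonable for DNA this short, and 70 upstream base pairs accommodate its binding site. Magnesium and temperature are conventional, and fifteen minutes should allow repeated rounds. With polymerase in tenfold excess, it is tempting to blame a mostly inactive preparation.

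But does the polymerase need your primer? All four NTPs are present, so it can also start normally at +1, making essentially the same run-off with no label. An excess of primer over template does not prevent this, because the primer's competitors are the initiating nucleotides. Its share of starts depends on their concentrations and the enzyme's preferences, and you have not measured that share.

If the primer captured nearly every start, total yield really would be about 0.3 per template. If it captured one in ten, the yield would be three. Both cases give the same gel, and triplicates would faithfully repeat the same undercount.

I would conclude that the preparation makes run-off RNA and that 0.3 transcripts per template is a lower bound, which gives no grounds for rejecting it. I am confident of that reading, though whether it meets your threshold remains unknown. Repeat the reaction without primer, using alpha-labelled UTP of known specific activity, and correct the run-off counts for the number of uridines per transcript. That counts every full-length product and gives the number your screen depends on.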